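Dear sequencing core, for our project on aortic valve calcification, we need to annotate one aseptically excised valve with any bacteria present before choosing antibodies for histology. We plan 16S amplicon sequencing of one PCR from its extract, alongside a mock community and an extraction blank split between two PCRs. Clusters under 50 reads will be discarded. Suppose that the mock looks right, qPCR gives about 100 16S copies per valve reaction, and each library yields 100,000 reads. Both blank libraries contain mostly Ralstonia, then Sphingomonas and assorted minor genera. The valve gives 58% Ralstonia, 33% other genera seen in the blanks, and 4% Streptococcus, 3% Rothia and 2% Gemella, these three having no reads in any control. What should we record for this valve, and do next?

It is tempting to subtract the blanks and keep Streptococcus, Rothia and Gemella, since all three are mouth organisms that can infect valves. The other 91% matches the reagent background, so let's ask whether a sterile valve could also have supplied that last 9%.

Sequencing error is unlikely to create three unrelated genera at thousands of reads each. Leakage from the mock doesn't fit either, since they are absent from every control. But look at what went into the tube. With about 100 copies, 4%, 3% and 2% mean roughly four, three and two molecules. Bacteria commonly carry several 16S copies, so that is about one cell's worth of each. Every starting molecule yields around 1,000 reads, which puts the 50-read cutoff at a twentieth of a molecule. It cannot remove a stray template, and a good mock says little about such sampling.

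Shouldn't contaminants have shown up in the blanks, though? The abundant ones should, and Ralstonia did. Rare ones land in some tubes and miss others, giving thousands of reads or none. With assorted minor genera in the background, a few could easily turn up only in the valve. And our two blank libraries come from one extraction, so we have sampled that step's contamination just once.

The shared oral origin does give me pause, because it looks less than random. Yet one trace of saliva during handling would deliver those three together, and aseptic excision doesn't protect the later steps. True colonisation and sporadic contamination could both produce this table, and a single valve PCR cannot separate them.

So I would record “no bacteria convincingly detected above background”, noting the three genera as unconfirmed traces of a few copies each. I'm confident these data establish no more, though they don't prove sterility. Next, let's extract several separate pieces of the valve on different days, with as many independently processed blanks, and hold off on antibodies until a genus recurs across pieces at copy numbers clearly above those blanks.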